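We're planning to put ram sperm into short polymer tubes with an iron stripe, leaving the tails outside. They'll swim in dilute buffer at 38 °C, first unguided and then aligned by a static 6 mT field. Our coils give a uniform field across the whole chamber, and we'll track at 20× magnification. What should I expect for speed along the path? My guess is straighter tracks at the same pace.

Most people would ask whether the magnet will tow the tubes, but towing needs a gradient, and your field is uniform.

It still exerts a torque, though, so the swimmer's front end will meet resistance when it swings out of line. In an undulating body, movement at the front and bending at the back depend on each other. Interfere with one and the other may change, taking thrust with it.

Your tube passes that torque to the sperm's head. I therefore wouldn't assume an equal pace, and from the nearest known system I suspect that your guess is low. Bull sperm in 20 µm magnetic caps can move 1.6–1.7 times faster at a static 5–10 mT. They beat just as often but go further each time, probably because restrained yaw gives a different waveform. That explanation is inferred, and both your species and your housing differ, so the size of any gain is open.

Plan for the possibility that alignment itself speeds the cells up, and make the first session a test of it. Follow individual swimmers with the coils off, on and off again, recording three seconds of each at about 500 frames per second. Smooth the positions over 0.1 seconds for path speed, and read beat frequency from the bending of the tail. A response like the bull's should appear as a reversible rise in speed divided by frequency. Use the ratio you obtain at 6 mT for later predictions with these tubes.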